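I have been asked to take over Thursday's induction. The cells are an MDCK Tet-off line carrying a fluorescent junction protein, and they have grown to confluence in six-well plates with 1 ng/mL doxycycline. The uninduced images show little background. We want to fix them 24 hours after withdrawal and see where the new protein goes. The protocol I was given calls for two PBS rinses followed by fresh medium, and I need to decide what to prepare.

Would rinsing cost me anything? It can with Tet-off 293T vector producers, whose loosely attached layer must last through a week of harvests. With those I would simply drain and refill, since washing tends to reduce the total yield, probably by loosening cells. But these are MDCK cells, which grip plastic firmly, and I am fixing them the next day. That concern does not apply, and prompt drug removal suits an early readout. I will rinse twice with warm PBS, add doxycycline-free medium, and fix on Friday alongside a well kept on the drug.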